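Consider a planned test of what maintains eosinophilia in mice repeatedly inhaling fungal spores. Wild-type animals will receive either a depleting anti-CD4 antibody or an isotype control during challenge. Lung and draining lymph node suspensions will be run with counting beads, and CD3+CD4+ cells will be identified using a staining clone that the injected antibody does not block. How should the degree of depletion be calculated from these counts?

Begin with what a gate measures. Its count N equals T + U, where T is the number of intended targets and U is the number of other cells sharing the gate. Between groups, the change in N is the change in T plus the change in U. A total therefore conceals a loss when U grows enough to compensate.

That happens during daily CD11c-directed toxin treatment in Cd11c.DOG lung with fungal allergy. Conventional dendritic cells decline, but CD64+ inflammatory dendritic cells increase within the same MHCII+CD11c+ gate, so the subsets need separate counts.

Here the gate requires CD3 and CD4. Dendritic cells lack CD3, so the CD64+ population contributes nothing to U, however large it becomes. The staining clone also detects antibody-coated survivors. N is therefore effectively T, and the total is a valid measure.

For each tissue, obtain N as gated events divided by bead events, multiplied by beads added, and scale for the fraction of tissue stained. Then percentage depletion is 100 × (1 − mean treated N / mean isotype N). Use that ordinary calculation for both lung and nodes.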